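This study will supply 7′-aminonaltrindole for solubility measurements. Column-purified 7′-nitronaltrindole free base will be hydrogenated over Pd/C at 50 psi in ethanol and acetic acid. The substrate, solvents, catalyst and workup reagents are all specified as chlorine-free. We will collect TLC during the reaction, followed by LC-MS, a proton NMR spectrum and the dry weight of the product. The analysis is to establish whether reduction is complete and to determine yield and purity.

The choice of acid matters for this substrate, because hydrogenation over Pd/C in HCl buffer yields a monochlorinated byproduct of the amine. A hydrochloride starting material would also warrant attention. Whatever the mechanism, however, that byproduct needs a source of chlorine, and the specified materials contain none. The standard procedure and analysis therefore apply.

Conversion will be followed by TLC against the nitro compound. Once that spot has gone, the vessel will be purged with nitrogen and the catalyst filtered off and kept wet. Positive-ion LC-MS will be used to confirm the amine at m/z 430 and the absence of starting material at m/z 460 and hydroxylamine at m/z 446. If either remains, hydrogenation will be resumed.

Purity will be assessed from the chromatogram together with the NMR spectrum. Yield will be calculated as moles of amine divided by moles of nitro compound, after correcting the product weight for acetate and residual solvent.

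No change of reductant or comparison of acids is required. The hydrogenation will proceed as written.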